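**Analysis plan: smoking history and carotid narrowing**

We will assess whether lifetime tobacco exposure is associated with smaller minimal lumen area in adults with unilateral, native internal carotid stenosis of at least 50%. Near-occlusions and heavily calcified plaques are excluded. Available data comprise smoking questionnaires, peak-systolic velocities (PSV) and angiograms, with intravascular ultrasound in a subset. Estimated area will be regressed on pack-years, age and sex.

Readers will record total angiographic lesion length (L, mm). Beyond roughly 7 mm, greater length accompanies higher velocity at equal area, so longer plaques in smokers could masquerade as tighter ones. We will therefore model PSV (m/s) against L/A, initially estimating area (mm²) as A = 0.31 × L/(PSV − 2.02). Shorter lesions and velocities barely above 2.02 will be flagged, and lower velocities will yield no estimate. As external findings conflict, we will refit against intravascular areas and require better held-out accuracy than velocity alone, without length-dependent errors.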